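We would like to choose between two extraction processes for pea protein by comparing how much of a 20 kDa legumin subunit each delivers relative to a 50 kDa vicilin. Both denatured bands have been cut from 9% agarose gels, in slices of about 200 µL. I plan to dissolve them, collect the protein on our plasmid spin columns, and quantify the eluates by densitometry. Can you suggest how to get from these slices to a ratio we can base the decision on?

Your ratio will reflect the peas only if you know how well each protein comes back. With a DNA protocol, much of the protein appears to bind and then fail to elute, and the two need not be lost equally. An empty flow-through would give you no warning.

The main protection is a thiol added ahead of the melt. It probably prevents oxidation from linking proteins into aggregates. Do not postpone it until elution, when it is no longer enough.

1. Combine each slice with 2 mL of 7.5 M NaI and 0.8 mL of 3.75 M NaCl. These reach 5 M and 1 M, which favors binding.
2. Confirm that the gel percentage divided by 15 is no more than 0.8%. Yours comes to 0.6%.
3. **Dissolve 30 mg of fresh DTT in the 3 mL mixture, making 1%, before applying heat.**
4. Take the pH to a little below 5. This modestly benefits proteins as small as your legumin subunit.
5. Stop heating once no gel remains, and feed the solution through the column in successive spins.
6. Use absolute ethanol for the rinse, as water and 70% ethanol dislodge protein.
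7. Collect in 0.1% SDS with 20 mM Tris, pH 8. Water or Tris by itself will not work.

Support for these conditions comes from one laboratory, so calibrate them before using your samples. Carry known amounts of both proteins through, with and without DTT, on a single column brand. On SDS-PAGE, measure matching proportions of input, desalted flow-through, rinse and eluate against an input dilution series. Raise the salt or lower the pH if protein escapes binding. If it is unaccounted for, check that the DTT was fresh and the eluent contained SDS.

Finally, divide each sample amount by that protein's recovered fraction, form the ratio, and compare the processes across independent extractions.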